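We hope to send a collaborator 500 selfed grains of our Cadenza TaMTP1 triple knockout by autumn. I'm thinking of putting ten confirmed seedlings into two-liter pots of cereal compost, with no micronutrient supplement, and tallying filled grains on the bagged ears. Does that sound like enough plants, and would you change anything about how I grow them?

Cadenza triple knockouts set no grain in unsupplemented compost, where zinc toxicity causes male and female sterility. Extra plants won't help, nor will soil with half the zinc. Wash your seedlings' roots and pot them in sand and perlite, equal parts by volume. Prepare 0.005 µM ZnSO₄, 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES, pH 5.8. This restores wild-type seed set, so feed all ten with it three times a week until ripe.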